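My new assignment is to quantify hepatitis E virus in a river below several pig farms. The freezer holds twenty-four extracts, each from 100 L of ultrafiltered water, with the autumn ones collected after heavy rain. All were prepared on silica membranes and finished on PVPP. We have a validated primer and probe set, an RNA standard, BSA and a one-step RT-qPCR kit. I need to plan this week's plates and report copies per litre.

My worry is humic carryover making the virus look scarce. I'd ordinarily reach for BSA, but here it may gain me only a cycle. T4 gene 32 protein can gain five or more, probably by aiding reverse transcription, so I'm ordering some. Diluting tenfold straight away would sacrifice 3.3 cycles.

I want 25 ng/µL of it and 400 ng/µL of non-acetylated BSA. For eighty 25 µL reactions, that means 5 µL of 10 mg/mL gene 32 protein and 40 µL of 20 mg/mL BSA in the bulk mix. Each well takes 5 µL of template, and the standards get identical chemistry.

This recipe is unoptimized and hasn't worked for everyone, so my first plate will test it. I'll spike autumn extracts and water, run triplicates with nothing, BSA, gene 32 protein and both, and pick the mix with the fewest dropouts and shortest lag.

Afterwards, every extract gets a hepatitis E RNA spike, because a surrogate could hide trouble. If it trails water by over two cycles after allowing for native RNA, I'll clean or dilute and rerun. Negatives that stay inhibited go down as inconclusive.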